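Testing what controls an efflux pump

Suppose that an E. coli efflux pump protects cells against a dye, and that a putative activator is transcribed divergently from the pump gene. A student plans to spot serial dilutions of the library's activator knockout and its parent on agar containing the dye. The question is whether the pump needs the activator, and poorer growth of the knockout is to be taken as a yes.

Such spot patterns come from strains in which a cassette replaces everything between two homology arms. That interval can include a neighbor's promoter and first codons. A pump gene damaged in this way is very likely inactive, so dye sensitivity would say nothing about its regulation, however many plates agreed.

Before plating, therefore, locate the arms on the parent genome or sequence both cassette junctions. Examine both strands of the missing DNA for coding sequences, promoters, ribosome binding sites and regulator binding sites. When the neighbors are spared, the planned comparison is sound with a cassette control.

When the pump gene or its control region is affected, describe the strain as a combined disruption. Excising the cassette brings nothing back. Make a smaller deletion within the activator's coding sequence, preserving the intergenic DNA, and sequence its junctions. Spot it beside the parent, the library strain, a pump knockout, knockouts of any co-regulated genes and an unrelated knockout carrying the same cassette. Confirm by rescue with the activator alone on a plasmid. Base the regulatory conclusion only on strains with an intact pump locus.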